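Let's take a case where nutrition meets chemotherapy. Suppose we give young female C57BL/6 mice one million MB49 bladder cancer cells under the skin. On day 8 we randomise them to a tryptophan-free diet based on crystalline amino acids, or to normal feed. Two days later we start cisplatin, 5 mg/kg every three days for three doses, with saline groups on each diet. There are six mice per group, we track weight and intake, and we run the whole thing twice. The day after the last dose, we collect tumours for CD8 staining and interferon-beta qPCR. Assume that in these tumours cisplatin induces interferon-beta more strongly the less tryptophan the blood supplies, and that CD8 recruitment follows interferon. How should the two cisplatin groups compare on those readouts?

We should see more interferon-beta mRNA and more CD8 cells in the cisplatin group on the tryptophan-free diet. Could so short a diet leave blood tryptophan unchanged? That is unlikely, because mice cannot make tryptophan, the free pool is small and turns over within hours, and protein breakdown only partly replaces the dietary supply. Levels should fall within a day or two, and our mice have had two days on the diet by the first dose and nine by collection. On our assumptions, each dose then induces more interferon, with a week for CD8 recruitment to follow. The saline groups let us separate this enhancement from any effect of diet alone.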